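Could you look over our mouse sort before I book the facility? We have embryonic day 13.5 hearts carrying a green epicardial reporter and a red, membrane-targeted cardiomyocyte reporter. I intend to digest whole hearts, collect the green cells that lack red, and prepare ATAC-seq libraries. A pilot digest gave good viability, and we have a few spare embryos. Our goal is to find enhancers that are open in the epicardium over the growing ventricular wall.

First, image intact hearts from those spare embryos, using single confocal sections sensitive enough to reveal faint red, and map any double-positive cells by region. In larval zebrafish, some ventricular epicardial cells carry weak myocardial reporter signal, so rejecting red depletes them and probably enriches outflow tract epicardium. Whether your mouse lines behave similarly needs this direct check. If the double-positive cells are ventricular epicardium, include dim-red green singlets or give them their own library, since they belong to your target tissue. If the epicardium lacks red, keep your planned gate.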